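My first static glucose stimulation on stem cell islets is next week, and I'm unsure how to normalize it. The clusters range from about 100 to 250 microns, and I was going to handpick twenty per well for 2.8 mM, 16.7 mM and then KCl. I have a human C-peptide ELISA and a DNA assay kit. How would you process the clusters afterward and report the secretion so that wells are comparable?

Normalize each well's C-peptide to its DNA, and report the stimulation index alongside. A 250 micron cluster has about fifteen times the volume of a 100 micron one, so counting isn't enough. Pick a similar size mix for each of three or four replicate wells.

Preincubate for an hour in 2.8 mM glucose Krebs buffer with 0.1% BSA, wash, then take the same clusters through low glucose, high glucose and 30 mM KCl in low glucose. Use equal volumes for 30 minutes each, then spin and freeze the supernatants. Cell culture inserts make transfers easier and reduce cluster loss.

Afterward, recount the clusters, rinse in PBS and sonicate on ice in about 200 µL of TE buffer until no fragments remain. Use one aliquot for DNA, and extract another in acid ethanol overnight at 4°C for C-peptide content, neutralizing and diluting before the ELISA. Without a sonicator, use freeze-thaw cycles with a detergent your DNA kit tolerates.

Report pmol C-peptide per µg DNA per 30 minutes, high/low and KCl/low ratios, and percentage of total content secreted (lysate plus all supernatants), which helps when beta cell fractions differ. Treat independent differentiations as your biological replicates.

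Test ELISA dilutions on spare clusters this week, since KCl samples and especially lysates can exceed the standard curve.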